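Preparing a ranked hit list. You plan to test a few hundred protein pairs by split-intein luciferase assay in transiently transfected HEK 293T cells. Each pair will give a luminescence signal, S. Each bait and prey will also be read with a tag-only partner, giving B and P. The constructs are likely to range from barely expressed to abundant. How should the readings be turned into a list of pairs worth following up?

The customary ratio, S/(B × P), penalizes pairs with bright tag-only controls. Background, which probably comes from residual affinity between the intein halves, climbs only about fivefold when B × P climbs tenfold. Division therefore removes too much at the high end and ranks little better than raw luminescence.

To avoid this, recombine your baits and preys into dozens of pairs unlikely to interact, covering the candidates' range of B × P. About 80 in triplicate is workable. Run them with the candidates, tag-only controls and known positives.

Fit log S = α + β·log(B × P) to these negatives alone, using base-ten logarithms. Give every pair the score log S − α − β·log(B × P). Zero is expected background, and one is ten times that.

Confirm that negatives withheld from the fit score evenly across the range, and flag candidates beyond it. If the fit is poor or bent, test readout linearity and measure expression directly. Otherwise, sort by score and follow up from the top.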